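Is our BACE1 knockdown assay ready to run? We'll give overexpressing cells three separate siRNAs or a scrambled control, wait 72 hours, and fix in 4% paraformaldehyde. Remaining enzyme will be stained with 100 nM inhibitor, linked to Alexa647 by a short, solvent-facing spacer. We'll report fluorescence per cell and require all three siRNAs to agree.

Most reviewers would raise off-target silencing, which your three independent siRNAs address. What remains untested is whether a small binder still works with an equally large passenger. Added bulk and charge can alter molecular contacts even from an apparently harmless position. Peptides that assemble into fibres, for example, can seem to mix differently when their two dyes are exchanged, probably because the dyes affect assembly.

Your vulnerable interaction is between inhibitor and enzyme. If it weakens, even the scrambled wells will be dim, and successful knockdown could look like no change.

I wouldn't run it yet, because dye identity can make or break this kind of probe. For one BACE1 inhibitor, Alexa488 and Alexa568 conjugates are over a hundredfold more potent than the Alexa647 conjugate. The latter fails after paraformaldehyde although it stains live overexpressing cells, so a live pilot won't settle this. Make the Alexa488 version, accepting more autofluorescence, and check its potency against the parent. Try 100 to 300 nM for 15 minutes on fixed and unfixed control cells. Proceed once the fixed cells give a clear signal that pretreatment with 2 µM unlabelled inhibitor prevents.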